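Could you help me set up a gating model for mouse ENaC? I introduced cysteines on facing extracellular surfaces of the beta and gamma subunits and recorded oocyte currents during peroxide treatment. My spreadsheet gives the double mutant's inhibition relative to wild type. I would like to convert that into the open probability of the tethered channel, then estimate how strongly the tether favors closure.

Secure the input before fitting anything. Your percentage may include peroxide attacking an unpartnered cysteine, which can remove considerable current irreversibly. The model would misread that as stabilization of the closed state.

1. Express wild type, each single mutant and the double. Look for preformed tethers using 10 mM DTT for two to five minutes.
2. Most importantly, remeasure untreated oocytes with about 40 seconds of 1 µM copper sulfate, followed by washout and one minute of 10 mM DTT. Look for lasting, DTT-reversible inhibition with unresponsive controls. Experience covers only one pair, so establish wild type's tolerance first.
3. Separately, run 0.045% peroxide for three minutes, wash for one and reduce for two. Excess DTT-resistant loss in either single mutant makes your spreadsheet suspect.
4. Choose the reagent that perturbs controls least. From after/before ratios of amiloride-sensitive current, calculate Q = R_double × R_wildtype / (R_single1 × R_single2). Tethering removes approximately 1 − Q of the current.
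5. Fit across plausible fractions tethered before and after treatment. Without those fractions, even a clean Q cannot determine inhibition per channel.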